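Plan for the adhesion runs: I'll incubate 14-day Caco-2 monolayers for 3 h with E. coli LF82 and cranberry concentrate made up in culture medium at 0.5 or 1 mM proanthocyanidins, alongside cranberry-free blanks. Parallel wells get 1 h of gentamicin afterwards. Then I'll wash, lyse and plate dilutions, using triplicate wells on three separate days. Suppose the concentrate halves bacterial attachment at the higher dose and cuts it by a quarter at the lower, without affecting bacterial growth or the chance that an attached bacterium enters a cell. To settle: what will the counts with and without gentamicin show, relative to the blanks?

Without gentamicin you will count attached plus internalised bacteria, and with it you will count only the internalised ones. If an attached bacterium's chance of entry is unchanged, the internal population should shrink in proportion to attachment.

That proportionality could fail if the concentrate damaged the monolayer. Detached cells would take bacteria away in the washes, and leaky cells would admit gentamicin, mimicking an extra block on invasion. Your top dose is roughly 0.6 mg/mL if expressed as dimers, which is a substantial amount of tannin. However, 14-day Caco-2 monolayers are fairly robust, the exposure lasts only 3 h, and the concentrate is diluted in buffered medium. Something like a fifth of the cells would need to detach or become leaky to rival even your smaller effect, and that seems unlikely here. Checking the medium's pH and the viability of a top-dose well would cover it.

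Residual cranberry could also weaken gentamicin, through acidity or binding, and let extracellular survivors pass as invaders. That would take a large loss of activity, because protection assays use the antibiotic in considerable excess. With the usual rinse and change to fresh gentamicin medium, little cranberry should remain to interfere.

Expect both sets of counts to be about 75% of their respective blanks at 0.5 mM and about 50% at 1 mM. The gentamicin counts will be much lower in absolute terms, but the ratio of protected to total cell-associated bacteria should be the same in all three groups. The fall in intracellular bacteria will thus reflect reduced attachment, and should not be read as a separate inhibition of entry.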